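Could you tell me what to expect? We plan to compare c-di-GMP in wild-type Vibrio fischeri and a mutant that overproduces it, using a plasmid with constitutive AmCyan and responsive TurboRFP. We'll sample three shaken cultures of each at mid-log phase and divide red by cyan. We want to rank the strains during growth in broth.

Most people would worry about plasmid copy number, but both colours come from one plasmid, so your ratio largely cancels that.

What caught my eye is that one strain will drive its reporter harder, and reporters can change the organisms carrying them. Certain fluorescent markers, for instance, nearly erase a nematode mutant's premature skin ridges. Your sensor can likewise leave a high-c-di-GMP strain in small, diffuse groups in squid, possibly through heavy expression, spoiling both size and signal measurements there. That failure, however, involves bacteria aggregating in a host. Your samples and your claim are confined to broth, where this sensor works.

Go ahead as planned. Subtract each channel's background, divide red by cyan, and compare the strains across your replicate cultures. Expect the mutant to read higher, though perhaps by less than twofold, and report the result as relative c-di-GMP in culture.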